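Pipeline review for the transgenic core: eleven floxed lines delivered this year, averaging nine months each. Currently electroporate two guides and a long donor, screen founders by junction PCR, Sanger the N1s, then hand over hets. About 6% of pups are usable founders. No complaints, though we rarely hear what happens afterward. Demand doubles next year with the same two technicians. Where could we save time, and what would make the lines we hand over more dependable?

I'd save time by cutting repeat sessions and breeding delays, and improve dependability by testing that each allele works. Correct junctions don't show that it expresses normally before Cre or becomes null afterward.

1. Search IMSR and MGI before accepting a project, since importing an existing allele saves the most labor.
2. Standardize design review. Choose a shared, frameshifting exon, and keep loxP sites roughly 150 bases or more from splice sites and clear of promoters and conserved elements.
3. Batch projects, buy donors and outsource routine genotyping. Test guides in blastocysts, since one weak guide can sink a session.
4. Produce enough pups in one round. At 6%, 50 pups give about a 95% chance of at least one founder. Use single-stranded donors for short inserts, and pilot AAV donors or two-cell injection for difficult ones. Retargeting a single-loxP animal is a good fallback.
5. Screen founders by long-read sequencing of an amplicon spanning both arms. Breed the best two promptly, using IVF for slow or poorly transmitting males.
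6. Repeat that sequencing in N1s and add donor copy number by ddPCR, because founders are mosaic and junction PCR misses concatemers and random insertions. Freeze sperm from validated males.
7. Expose N1 ear fibroblasts or embryos to Cre to confirm excision without another cross.
8. Check that about 25% of Cre-negative intercross pups are fl/fl, and compare them with wild type littermates for protein in the relevant tissue and any known null phenotypes. Then confirm protein loss after Cre. Even without a cassette, intronic loxP sites can weaken or nearly inactivate a gene, which healthy hets and normal qPCR can conceal. To spare your cages, keep handing over hets and have users return these results from their first intercross, marking the line provisional until then.

Start by contacting this year's eleven recipients to ask whether they obtained healthy homozygotes, measured baseline protein and saw deletion. Also check where those projects sat waiting. Two generations put the floor at around five to six months, so seven is a reasonable target, but handling double the demand will depend mostly on reducing technician hours per line.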